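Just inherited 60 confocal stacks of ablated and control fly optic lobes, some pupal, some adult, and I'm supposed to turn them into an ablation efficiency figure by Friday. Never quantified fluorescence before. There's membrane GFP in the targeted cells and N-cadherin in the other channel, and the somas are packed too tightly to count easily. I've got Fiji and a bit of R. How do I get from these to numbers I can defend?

Skip counting and measure GFP-positive volume within the neuropil, using N-cadherin to define the region independently of the ablation.

First check the metadata through Bio-Formats. Laser power, gain, objective and voxel size should match between ablated and control stacks at each stage. If they don't, compare only within matched sessions. Exclude saturated or incomplete stacks, then blind the filenames.

In Fiji, outline the relevant neuropil on N-cadherin every fifth slice or so and interpolate in the ROI Manager. Subtract background from the GFP channel, choose one threshold per stage from a few controls, and apply it unchanged. Sum the positive area across slices and multiply by the z step, avoiding maximum projections. Get this working on five stacks, then record a macro for the rest.

In R, average lobes from the same animal and express each value as a percentage of its stage-matched control mean. Plot every animal with the mean and 95% confidence interval, and use Welch's t-test within each stage. Report neuropil volume too, since ablation may shrink it.

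Repeat with thresholds 20% higher and lower to show that the conclusion holds. If thresholding is unreliable, use background-subtracted integrated intensity instead. Label the axis "GFP volume remaining", because this isn't a cell count and includes fluorescent debris. Death and clearance can take days, so pupae may retain substantial GFP even when adults have almost none. If the experiment concerns development, quote the efficiency at the relevant pupal stages.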